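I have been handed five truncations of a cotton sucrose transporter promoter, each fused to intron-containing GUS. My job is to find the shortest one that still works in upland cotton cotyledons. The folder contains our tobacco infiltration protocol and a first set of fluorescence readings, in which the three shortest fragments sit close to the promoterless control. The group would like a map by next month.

Most people would repeat the tobacco protocol, with its GV3101, on more seedlings. That could sacrifice about 90% of my attainable signal and make weak fragments look dead. I will move every construct, including the control, into LBA4404, expecting roughly ten times the activity of GV3101 and four times that of EHA105. Those ratios are thinly supported, so I will pilot a short fragment first. LBA4404 and Silwet L-77 both increase wound-responsive transcription. If stress could explain a difference between fragments, I will repeat that comparison using EHA105 with 0.01% Tween 20.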